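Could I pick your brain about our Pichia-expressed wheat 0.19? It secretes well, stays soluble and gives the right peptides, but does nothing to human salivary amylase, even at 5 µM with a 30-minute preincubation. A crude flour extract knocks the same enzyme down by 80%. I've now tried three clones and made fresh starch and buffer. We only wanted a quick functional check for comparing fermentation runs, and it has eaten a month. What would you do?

I'd stop screening clones and drop amylase as your routine check. Native 0.19 inhibits salivary amylase at nanomolar levels, but Pichia-made 0.19 can be soluble yet inhibit neither amylase nor trypsin, for reasons still unclear. Compare fermentations by densitometry or HPLC, treating that as yield only, and check folding by circular dichroism.

If you need active protein, use wheat-purified 0.19 or get an intact mass to look for something fixable. The N-terminus matters for inhibition in this family, and Pichia often leaves Glu-Ala repeats from the alpha-factor leader, which peptide matching easily misses.

If you find extra residues, or have an N-terminal tag, reclone with the native start directly after the Kex2 site. Steps of 162 Da indicate mannosylation, so try the fraction that passes through ConA. If the mass is right, check for mispaired disulfides by nonreducing gel and reversed-phase HPLC against wheat-purified 0.19, and try refolding with reduced and oxidized glutathione. None of these is sure to restore inhibition.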